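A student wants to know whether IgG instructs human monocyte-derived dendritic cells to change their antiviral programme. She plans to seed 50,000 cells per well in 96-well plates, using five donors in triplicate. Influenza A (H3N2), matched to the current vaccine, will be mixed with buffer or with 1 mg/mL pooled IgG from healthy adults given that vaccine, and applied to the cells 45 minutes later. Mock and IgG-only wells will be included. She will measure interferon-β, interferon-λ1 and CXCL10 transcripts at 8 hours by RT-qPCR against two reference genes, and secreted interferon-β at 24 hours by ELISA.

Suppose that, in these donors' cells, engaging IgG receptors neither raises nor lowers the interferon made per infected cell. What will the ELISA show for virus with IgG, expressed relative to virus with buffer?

The comparison assumes that both sets of wells receive the same stimulus and differ only in receptor engagement. Secreted interferon, however, depends roughly on the number of infected cells multiplied by the output of each. The supposition fixes the second term, so the question is whether IgG changes the first.

This IgG comes from adults vaccinated against the matching strain and will contain antibodies that block haemagglutinin-mediated attachment and fusion. At 1 mg/mL it corresponds to roughly a tenfold dilution of serum, whereas post-vaccination sera commonly neutralise at dilutions of tens to hundreds or more. Forty-five minutes is ample for binding, so most of the inoculum is likely to be neutralised before it reaches the cells. This loss does not cancel in the ratio, because it occurs in only one arm. Reference genes correct for cellular RNA input, and IgG-only wells contain no virus, so neither reveals it.

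Fc receptors could offset the loss by taking up antibody-coated virions, but they would have to restore nearly all the lost stimulation. That is unlikely with matched antibody in excess, since neutralised particles are largely degraded. Monocyte-derived dendritic cells respond to influenza mainly through cytosolic sensing of viral RNA during infection, and respond poorly to virus confined to endosomes.

The ELISA should therefore show far less interferon-β with IgG, roughly a tenth of the buffer value or less and possibly indistinguishable from mock. The transcripts should fall too. This would resemble suppressive instruction while reflecting neutralisation alone. To test instruction, she should separate the IgG from the inoculum, for example by using plate-bound IgG with poly(I:C), or by engaging the receptors after viral entry and confirming equal infection by nucleoprotein staining.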